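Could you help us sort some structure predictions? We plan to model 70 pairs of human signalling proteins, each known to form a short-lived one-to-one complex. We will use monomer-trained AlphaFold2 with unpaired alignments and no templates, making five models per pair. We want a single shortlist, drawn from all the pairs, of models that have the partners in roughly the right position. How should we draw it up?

Build the shortlist on interface energy. Across complexes like yours, a wrong model outranks a near-native one about a third as often by energy as by pTM or interface pLDDT, which perform about equally.

First, put every model through Rosetta FastRelax, constraining backbone and side chains to their starting coordinates with constraint ramping off. Include the input side chains, -ex1 and -ex2 rotamers, hydrogen optimisation and His/Asn/Gln flips. Then run InterfaceAnalyzer with REF15 and sort by cross-interface binding energy, most negative first. Try −16 Rosetta units or lower as your initial pass mark.

Results differ between labs, so also predict 20–30 similar complexes of known structure with your own pipeline and grade them by CAPRI criteria. Compare ROC AUCs for energy, interface area, interface pLDDT and pTM, bootstrapping by complex, and see whether −16 divides good models from bad. Unless a simpler score clearly does as well there, shortlist by energy at the threshold those structures support.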